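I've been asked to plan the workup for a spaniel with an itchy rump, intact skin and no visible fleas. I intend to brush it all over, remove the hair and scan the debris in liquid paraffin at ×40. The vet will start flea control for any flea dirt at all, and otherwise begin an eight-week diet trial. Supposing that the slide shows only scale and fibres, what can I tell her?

I'd be treating a failure to spot something as proof of its absence, when the amount that matters is minute. Small things in a cluttered field are probably easy to skim past, and a test that enlarges their footprint may reveal what a direct search doesn't. My clutter is the scale, and my target may be a single fleck of dried blood. The likely error is a false negative, which would send the dog into two months of dieting with its fleas untreated. I could only say that I saw none.

For traces on dogs, wet paper has the better yield, so I'll include it from the start. I'll divide the dry debris equally. One portion goes on white blotting paper with three drops of water, and I'll scan the other in paraffin while it dries. After ten minutes I'll tap the paper clear and look for reddish halos. One halo or one characteristic particle counts, though a halo alone means rechecking for bleeding scratches. I'll write "not detected" only if both are negative.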